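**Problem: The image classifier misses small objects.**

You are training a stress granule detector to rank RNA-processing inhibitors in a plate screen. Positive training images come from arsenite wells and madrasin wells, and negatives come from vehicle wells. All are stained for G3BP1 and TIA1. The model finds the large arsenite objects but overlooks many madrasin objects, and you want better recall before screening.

**Likely cause:** The positive class mixes two structures. Madrasin puncta carry both stains but lack the eIF3b, eIF4B and RPS6 of canonical granules. Improving recall would teach the model to confuse them.

**Fix the labels:** Profile each of those proteins across objects from both treatments. Test sensitivity to cycloheximide (100 μg/ml, 30 minutes) and ISRIB (5 μM, 3-hour pretreatment), and normalize phospho-eIF2α to total. Assign objects that are negative throughout, or still untested, to a "stress-like granule" class. One negative test is insufficient. Retrain with an eIF3b channel.

**Fix the screen:** Splicing inhibitors suppress canonical granules, and even a perfect detector will miss that on unstressed plates. Duplicate every plate and finish one copy with 30 minutes of 0.25 mM arsenite. Rank compounds by positive-cell percentage and granule area relative to stressed vehicle, at more than one exposure time.

**Verify:** Pladienolide B (0.5 μM, 24 hours) should leave stressed wells almost free of granules. This benchmark has little validation across cell lines, so titrate it first.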